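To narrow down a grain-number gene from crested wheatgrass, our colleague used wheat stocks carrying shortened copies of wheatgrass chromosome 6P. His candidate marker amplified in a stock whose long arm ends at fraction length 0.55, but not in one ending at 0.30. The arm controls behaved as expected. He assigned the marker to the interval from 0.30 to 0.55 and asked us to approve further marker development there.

Test the stocks broken beyond 0.55 before developing anything. Two independent ones, including the nearest break, are the minimum, and a gene this important merits the full series. The proposed interval stands only if those stocks are positive too.

The reason is that the 0.55 chromosome may have picked up a small distal segment when it broke, without any visible sign. A marker on that segment would be present at 0.55 and absent at 0.30, exactly as he observed. His second stock therefore cannot distinguish the two locations, and he could end up working on the wrong part of the arm.

If longer stocks lack the marker, he should repeat those reactions and then locate it from the rest of the series. Other markers sharing the exception would support a rearrangement and form a separate bin. With enough markers, he should sort the stocks to give the fewest nesting violations and take their contents and order from that result. A wheatgrass genetic map offers a final check before he selects flanking markers.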